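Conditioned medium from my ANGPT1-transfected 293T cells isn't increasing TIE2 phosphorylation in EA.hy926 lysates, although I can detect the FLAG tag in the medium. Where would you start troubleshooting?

Start by running recombinant Ang1, at 200 to 400 ng/mL for 15 minutes, beside your conditioned medium, mock medium and mock medium spiked with the same Ang1. If only your conditioned medium fails among the Ang1 conditions, the problem is your ligand. If the spike also fails, the medium is interfering, and if nothing works, look at the cells or the assay.

My best bet is too little active Ang1, since a FLAG blot can detect far less than a stimulating dose. Estimate the concentration by ELISA or on an Ang1 blot against recombinant standards. If it's low, collect for 48 to 72 hours in Opti-MEM and concentrate about tenfold. Ang1 sticks to matrix, plastic and filters, so measure recovery, use low-binding tubes and avoid refreezing.

Next comes oligomerization, because Ang1 needs to be at least tetrameric to activate TIE2 well. Compare reducing and nonreducing FLAG blots. The roughly 70 kDa band should shift to large multimers near the top of the nonreducing gel. If it doesn't, sequence the construct and check the tag position, since the N-terminal region drives assembly and the C-terminal domain binds the receptor. Preclustering with a few µg/mL of anti-FLAG is a handy test, as rescue points to inadequate multimerization. Poorly assembled ligand may still activate a junctional pool of TIE2 too small to show on a blot, so if you need to tell weak from inactive, stain confluent cells and compare phospho/total TIE2 at junctions with mock and recombinant Ang1 controls.

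If recombinant Ang1 fails too, use confluent cells starved for three to four hours, lyse cold with fresh activated vanadate, and immunoprecipitate TIE2 from 0.5 to 1 mg of protein before probing for phosphotyrosine. Direct phospho-TIE2 blots of whole lysate often miss the response. Block with BSA, confirm total TIE2 recovery, and include pervanadate-treated cells as a detection control. Blot the input for pAKT too, which is more sensitive but needs comparing with mock medium.

If spent medium is interfering, exchange it into fresh basal medium. Should the response stay weak, move to early-passage HUVECs if the cells are at fault, or to FLAG-purified protein or the more soluble, potent COMP-Ang1 if the ligand is.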